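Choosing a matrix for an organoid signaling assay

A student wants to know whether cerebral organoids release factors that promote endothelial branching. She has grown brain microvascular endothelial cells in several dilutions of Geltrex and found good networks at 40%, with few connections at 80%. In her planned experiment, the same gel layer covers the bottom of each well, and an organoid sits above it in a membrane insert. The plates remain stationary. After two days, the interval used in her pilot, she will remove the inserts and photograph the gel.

The student should use 40%, as her pilot suggests. A preliminary assay is a sound guide when the gel does the same job in the final experiment.

That condition fails when endothelial cells and an organoid are embedded together in a floating droplet and shaken for weeks. Such a droplet is a temporary vehicle that passes cells to the tissue as it degrades. Networks can then develop on the organoid despite poor growth in gel alone, and 80% is the sensible starting point because 60% droplets break readily.

Here, the insert keeps the organoid apart from the endothelial cells, and the gel rests undisturbed on the well floor. No cells need delivering, and no droplet needs to survive a transfer. The networks she will measure form in the gel, just as they did in the pilot.

She should keep the lot, gel volume and seeding density unchanged, and include control wells with empty inserts and identical medium. She can then compare junction density and network length between conditions, using independent organoid batches as replicates.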